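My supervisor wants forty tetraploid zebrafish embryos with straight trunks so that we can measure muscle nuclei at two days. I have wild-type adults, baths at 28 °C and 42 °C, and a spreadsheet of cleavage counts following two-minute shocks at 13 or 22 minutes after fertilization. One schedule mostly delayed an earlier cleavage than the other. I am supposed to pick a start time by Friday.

It is tempting to take whichever column has more stalls. But neither their number nor the cleavage affected tells me whether a trunk will form properly. That depends on what the zygote was doing during heating, and both recorded times hit sensitive stages. Between them lies a tolerant gap of about two minutes, when pronuclear fusion is finishing and prophase has not begun. I will pencil in 18 minutes.

Because that gap can shift, I will stain DNA, α-tubulin and γ-tubulin in unshocked embryos fixed at two-minute intervals from 10 to 30 minutes. Using several clutches fertilized in vitro, I will test starts two minutes apart around the end of fusion, plus our old times, transferring the embryos in mesh-bottomed tubes.

At 35–45 and 50–60 minutes I will keep all regularly cleaving embryos that lag by one division. My deciding number is the clean-stall fraction multiplied by the fraction of those normal the next day. Spreads should show 100 chromosomes. Measuring at two days is feasible, although no timing will keep tetraploids alive much beyond five.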